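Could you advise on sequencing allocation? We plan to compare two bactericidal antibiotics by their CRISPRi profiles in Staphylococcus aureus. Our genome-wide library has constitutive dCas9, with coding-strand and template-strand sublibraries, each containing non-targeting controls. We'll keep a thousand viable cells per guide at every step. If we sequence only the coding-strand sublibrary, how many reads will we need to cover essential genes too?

Bottlenecks are the usual worry, but a thousand viable cells per guide should take care of those. I'm more concerned that you are dropping a set of reagents as though weak meant inert. A trace of activity can have large consequences when its target has little to spare. An uninduced benzoate uptake and activation pathway can be unclonable in E. coli, probably because leaky expression drains the small coenzyme A pool.

Ribosomal genes likewise have little slack. Their coding-strand guides will disappear before treatment, so extra reads won't rescue them. Their template-strand guides repress mildly, persist, and tend to increase tolerance, a response your comparison would miss.

Budget reads for both sublibraries, and analyse the template-strand one separately as partial loss-of-function alleles against its non-targeting controls. Use it for essential genes lacking two well-counted strong guides, and compare the drugs by functional class. Choose a depth that keeps these guides above the count where replicate agreement deteriorates.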